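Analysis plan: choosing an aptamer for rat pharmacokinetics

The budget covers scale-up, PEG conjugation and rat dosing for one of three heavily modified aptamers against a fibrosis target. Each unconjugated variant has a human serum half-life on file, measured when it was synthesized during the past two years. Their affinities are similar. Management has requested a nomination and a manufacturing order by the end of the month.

Half-lives accumulated over years usually come from whichever serum was in stock. Each reflects that serum's nucleases as well as the molecule, and changing sera can alter the value tenfold or more. Sorting the archived numbers might simply fund the variant that met the gentlest lot.

The order will wait for a direct comparison:

1. Rank at least three independent human sera, without heat inactivation, using PEG-free pegaptanib oligonucleotide as a clinical yardstick with comparable end protection. Include rat serum to inform the animal work only.

2. Run all variants and the yardstick in each serum under identical conditions at 37 °C, sampling from a prequenched zero and 5 minutes through 24 hours.

3. Fit denaturing PAGE measurements to exp(−kt). Divide each half-life, 0.693/k, by the yardstick's in that serum.

4. Nominate the best variant reaching a ratio of 1 in reactive serum, provided it still binds and lasts adequately in ordinary sera.

This threshold is unvalidated, so near ties need independent repeats. If all consistently fall short, we will redesign, because PEG may add little nuclease protection. Dosing will establish clearance.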